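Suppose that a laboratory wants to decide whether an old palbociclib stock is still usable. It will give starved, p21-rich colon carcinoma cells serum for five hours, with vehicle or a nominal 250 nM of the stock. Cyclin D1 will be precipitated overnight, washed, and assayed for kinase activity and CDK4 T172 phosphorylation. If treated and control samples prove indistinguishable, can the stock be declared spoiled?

A potency test is informative only if good material would change its readout. This one inspects an enzyme after removing it from the treated cell. A reversible inhibitor can be lost on the way, and an antibody that gathers several assemblies of the enzyme can conceal a decline in one of them, particularly if treatment changes their proportions.

The assemblies in this case are cyclin D1-CDK4 with and without p21. Most carry p21 before treatment, so it seems natural that reduced activation of that form should show in the total. Palbociclib, however, probably leaves phosphorylated kinase in p21-free complexes, which work once the drug is rinsed away. The laboratory risks discarding a good stock and doubting every experiment done with it.

No verdict on the stock is possible. Fully effective palbociclib leaves T172 phosphorylation and activity intact in cyclin D1 precipitates while lowering both in p21 precipitates, a pattern known from qualitative work in one line. The two pull-downs are not interchangeable.

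To test the stock, titrate it beside fresh drug, including 250 nM, and measure phospho-T826 relative to total pRb in whole lysates at five hours. A decrease in a p21 precipitate from the same lysate adds support, though CDK2 or CDK7 inhibition produces that too. Keep the stock if it suppresses cellular phospho-pRb as well as fresh drug does.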